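A hasty cardiologist might dismiss a low-voltage patch, mapped during atrial fibrillation, because it vanishes when the heart is paced slowly. Yet some heart tissue falters only at high rates, and fast pacing brings the patch back.

A biochemist can likewise acquit a mutant DNA repair protein that fails in cells but works in ordinary buffer. Slightly more salt exposes the defect while sparing the normal protein, possibly by straining weakened contacts. In both cases, an undemanding test conceals something real.

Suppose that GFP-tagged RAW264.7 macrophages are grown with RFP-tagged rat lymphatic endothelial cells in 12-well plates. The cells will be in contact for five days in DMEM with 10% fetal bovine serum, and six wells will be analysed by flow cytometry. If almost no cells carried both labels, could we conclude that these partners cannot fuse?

Here too, a general verdict would rest on one easy condition, where properties that emerge under strain go unseen. Rich medium corresponds to slow pacing or low salt, and fusion to the hidden abnormality. The resemblance is only logical, and the appropriate challenge has to be known for each system. For these cells it is serum withdrawal, which may mimic tissue stress.

The conclusion would therefore be wrong. Expect under 2% of endothelial-labelled cells to be double-positive in 10% serum, but roughly 30% without it.

Use 5% serum for overnight attachment only. Wash three times with calcium- and magnesium-free DPBS, then culture for five days in low-glucose DMEM with 1% bovine serum albumin and no growth factors. Retain 10% serum wells as negative controls. Since engulfment also combines labels, confirm that hybrids have both colours throughout the cytoplasm and multiple intact nuclei.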